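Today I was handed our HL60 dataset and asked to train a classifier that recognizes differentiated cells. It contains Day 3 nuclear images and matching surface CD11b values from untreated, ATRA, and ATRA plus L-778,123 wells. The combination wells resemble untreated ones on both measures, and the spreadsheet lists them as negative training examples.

Those labels could teach the model an error. Continuous L-778,123 suppresses lobulation and surface CD11b even in differentiating cells, so I'll withhold those wells. To label them, I need Day 3 RT-qPCR for ITGAM, ITGB2 and JAML. Induction resembling ATRA alone, well above untreated and drug-only cultures, means "differentiating." For confirmation, I'll request 24 hours of drug with 5 µM ATRA, followed by washout. Surface markers and respiratory burst should appear by Day 3, with nuclei still round. Only viable cells that also lack transcript induction get labeled "blocked."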